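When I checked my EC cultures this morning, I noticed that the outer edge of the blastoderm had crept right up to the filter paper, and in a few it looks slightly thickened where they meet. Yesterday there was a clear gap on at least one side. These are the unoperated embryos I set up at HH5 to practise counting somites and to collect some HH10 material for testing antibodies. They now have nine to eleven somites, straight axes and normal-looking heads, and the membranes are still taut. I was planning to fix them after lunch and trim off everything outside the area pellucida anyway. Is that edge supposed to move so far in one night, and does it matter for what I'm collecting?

Yes, that's normal, and it doesn't matter for what you're collecting. The edge of the blastoderm crawls outwards over the vitelline membrane, just as it would to surround the yolk in the egg, and it can easily cover a few millimetres overnight. When it meets the paper, the cells tend to bunch up, which gives the slight thickening. That is all extraembryonic tissue that you'll trim off. Straight axes, normal heads and taut membranes say that the cultures are doing well.

The only thing to watch is the clock. With nine to eleven somites they're at about HH10 now, and they add a pair roughly every 90 minutes, so in four or five hours many will be around HH11. That's usually fine for testing antibodies, but if you want HH10 specifically, fix the most advanced ones now or take the dishes out to room temperature to slow them down. Do your somite counts just before fixing, while the tissue is still clear.

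I'd leave them on the paper for fixation, since it holds them flat and gives you something to grip. Lift each one off the agar, rinse away the yolk and albumen gently in PBS, and fix in 4% paraformaldehyde for about an hour at room temperature. Overnight at 4°C also works, but can mask some epitopes, so the shorter fix is a better start for untested antibodies. Then wash three times in PBS, cut around the area pellucida and peel away any vitelline membrane still attached, as it can trap antibody and add background.

They'll keep for a week or two at 4°C in PBS with 0.02% azide, which you should wash out before any peroxidase step. Avoid methanol storage until you know that your antibodies tolerate it, and set one or two embryos aside as controls without primary antibody.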